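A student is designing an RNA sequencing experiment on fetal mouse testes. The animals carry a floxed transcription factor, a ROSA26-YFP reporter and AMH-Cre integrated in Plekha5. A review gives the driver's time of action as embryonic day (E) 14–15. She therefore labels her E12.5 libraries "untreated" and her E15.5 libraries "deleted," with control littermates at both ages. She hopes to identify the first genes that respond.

**1. Does the review justify her labels?**

No. A published date shows only that recombination has happened by then. This driver can activate the reporter in essentially all Sertoli cells by E12.5, with protein loss about a day later. Her baseline may already be recombined, and E15.5 may mostly capture secondary effects.

**2. What should she do before sequencing?**

She should stain E11.5, E12.5, E13.5 and E14.5 gonads, sexing the youngest by PCR and identifying Sertoli cells independently of the target. For each embryo, she should calculate the fraction of Sertoli cells with YFP and the fraction of YFP-positive cells without protein. She can then sequence around the interval of protein loss. Documenting onset needs a stage before E12.5, and E11.5 is only a candidate negative. Evidence is sparse and laboratories report mixed results, so she must check her own animals.

**3. Would normal protein staining at E12.5 rescue the "untreated" label?**

It would not, because existing RNA and protein outlast excision. PCR on sorted fetal YFP-positive cells tests whether the target has already been cut out.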